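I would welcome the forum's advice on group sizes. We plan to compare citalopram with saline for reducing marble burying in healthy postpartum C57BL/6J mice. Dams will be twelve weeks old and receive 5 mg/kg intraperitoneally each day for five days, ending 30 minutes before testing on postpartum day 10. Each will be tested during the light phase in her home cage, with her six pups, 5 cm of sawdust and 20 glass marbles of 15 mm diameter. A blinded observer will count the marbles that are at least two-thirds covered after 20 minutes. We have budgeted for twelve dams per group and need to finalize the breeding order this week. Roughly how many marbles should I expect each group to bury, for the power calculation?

Adult C57BL/6J mice tested alone often bury about half to three quarters of their marbles, which would suggest 10 to 15 here. That expectation transfers only if these dams spend a similar share of the session digging.

The home cage is unlikely to abolish burying by itself, since mice dig readily in familiar surroundings. The 5 cm of sawdust is sufficient, both groups receive injections, and 5 mg/kg citalopram is unlikely to cause marked sedation.

The six pups are harder to dismiss. On day 10, during the light phase, a dam spends much of her time nursing and grooming them. After the disturbance of injection and marble placement, retrieving and crouching over the litter could occupy most of a 20-minute test. Nest rebuilding or defensive burying could instead raise the count, but nest work tends to be local and would probably leave distant marbles uncovered. Competition from maternal care seems the stronger influence, creating a risk that controls bury too few marbles for any reduction to show.

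For planning, a reasonable expectation is therefore about three marbles with saline and two with citalopram, with many zeros. These are judgments, held with moderate confidence that the baseline will be low and little confidence in the exact difference.

With twelve dams per group, 80% power and a two-sided 5% threshold, the detectable difference is approximately 2.8 × √(2/12) = 1.14 standard deviations. Assuming a standard deviation of three, that is 1.14 × 3 = 3.4 marbles, more than the entire expected control count.

Twelve per group should thus not be regarded as adequate for the design as written. The breeding order is best staged, beginning with a few saline-treated dams tested with and without their pups, and the final group size set from their counts.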